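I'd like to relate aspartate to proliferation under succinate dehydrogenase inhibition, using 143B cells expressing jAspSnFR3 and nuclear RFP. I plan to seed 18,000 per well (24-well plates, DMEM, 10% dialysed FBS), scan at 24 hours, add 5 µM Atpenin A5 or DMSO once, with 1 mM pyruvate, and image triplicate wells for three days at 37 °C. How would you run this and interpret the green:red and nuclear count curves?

A single dose must last three days, so the fate of Atpenin A5 comes first. It could degrade, bind serum albumin or adsorb to polystyrene, and returning enzyme activity would raise aspartate. However, it inhibits succinate dehydrogenase at low nanomolar concentrations, so 5 µM is roughly a hundredfold or greater excess. Nearly all the available drug would have to disappear, which is unlikely. Redosing is unnecessary, and medium changes would themselves disturb metabolism.

The medium also does more than sustain the cells. Pyruvate regenerates NAD+ and supplies oxaloacetate through pyruvate carboxylase, so it shapes the response and belongs in both arms, as does matched DMSO at about 0.1% or less. DMEM with dialysed serum supplies essentially no aspartate to mask depletion. Riboflavin adds green background, which subtraction handles in bright cells, and intermittent imaging should cause little photochemistry.

The well surface limits growth. Roughly daily doubling would give about 300,000 cells by the end, so controls may approach confluence and deplete nutrients. This affects only the last part of their curves, which can be excluded from rate fits.

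The plan is sound as it stands. Use about 1 mL per well, add treatments in warm medium, and scan every two to four hours at fixed exposures. Normalize background-subtracted green:red to each well's pretreatment scan, and compare it with the local slope of log nuclear count. Controls should show a fairly steady ratio and exponential growth, while treated cells should show falling aspartate followed by slower proliferation. The ratio is a nonlinear measure of a pool set by supply and consumption. A later rebound with growth still slow would therefore suggest reduced aspartate use, whereas a rebound with faster growth would suggest adapted supply. Neither would by itself indicate that the drug had worn off.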